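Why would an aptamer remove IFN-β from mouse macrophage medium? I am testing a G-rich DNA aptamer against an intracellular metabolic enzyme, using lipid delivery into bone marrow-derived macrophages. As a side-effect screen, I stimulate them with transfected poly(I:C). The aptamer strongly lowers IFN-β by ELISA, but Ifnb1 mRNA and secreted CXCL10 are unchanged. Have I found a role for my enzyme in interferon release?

You first need to exclude a general loss of protein synthesis. In human monocytes, transfected G-rich DNA can suppress translation broadly, taking interferon with it while sparing CXCL10. Your unchanged chemokine therefore cannot clear the aptamer of toxicity. Whether mouse macrophages and your aptamer behave this way is uncertain, but you can check.

Run poly(I:C) with equal masses of either aptamer or a control with terminal guanines swapped for thymines. Include untreated wells and a viability assay.

Then profile polysomes, starting at around eight hours. Treat with 100 µg/ml cycloheximide, sediment cytosolic lysate through a 10–50% sucrose gradient, and monitor 254 nm absorbance. If the polysomes disappear, the problem extends far beyond interferon.

To follow individual mRNAs, pool the gradient into about four fractions and spike equal foreign RNA into each before purification. After RT-qPCR, work out 2^(Ct_spike − Ct_target) for each fraction and divide by the gene's summed values. Ifnb1 sliding into light fractions while Cxcl10 accumulates in heavy ones indicates escape.

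With normal translation, go on to examine release, protein turnover and ELISA interference.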